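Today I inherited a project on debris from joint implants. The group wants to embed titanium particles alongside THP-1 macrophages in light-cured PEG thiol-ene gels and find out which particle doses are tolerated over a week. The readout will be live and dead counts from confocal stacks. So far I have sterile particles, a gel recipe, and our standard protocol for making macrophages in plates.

A dead cell in one of these stacks can come from any stage of handling, including detachment, curing, and particle exposure. The stain cannot tell me which. If I follow our plate protocol and embed finished macrophages, I risk heavy losses that I might blame on titanium. Those cells can fare badly in a cure that leaves monocytes healthy, possibly because they are more sensitive to radicals.

So I will embed the THP-1 cells while they are still growing in suspension, then give the gels 200 nM PMA for 72 hours. After at least two washes, they will go into PMA-free medium. I will image on days 1, 3, and 7, always including particle-free gels. Since titanium will be present during differentiation, I also need to check CD11b and CD68 at each dose against plate-derived macrophages and untreated encapsulated cells.

Not every lab sees the same benefit, and particle-loaded gels go beyond the evidence. My first job is a small survival comparison of the two orders, with and without titanium.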